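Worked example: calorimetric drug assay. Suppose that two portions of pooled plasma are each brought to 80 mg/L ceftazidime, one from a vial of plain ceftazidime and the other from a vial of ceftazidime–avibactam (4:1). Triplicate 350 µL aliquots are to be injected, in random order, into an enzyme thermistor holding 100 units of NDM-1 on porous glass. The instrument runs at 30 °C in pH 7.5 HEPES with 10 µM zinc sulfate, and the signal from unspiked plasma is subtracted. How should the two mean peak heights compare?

Following a ceftazidime molecule, I first wait in plasma, mostly unbound, at about 150 µM. I degrade slowly there, but a short wait costs little, and random injection order spreads that loss across both preparations. Then I am carried into warm buffer and over a large excess of NDM-1, which opens my β-lactam ring within the brief passage and releases the heat that makes the peak.

In the combination sample, I travel with 20 mg/L avibactam, about 75 µM. Could it disable the enzyme before I react? Avibactam works by carbamoylating the active-site serine of serine β-lactamases. NDM-1 uses zinc-activated water and has no such serine, and avibactam neither binds it tightly nor strips its zinc, which the buffer replenishes anyway. Each injection brings only about 50 nmol of ceftazidime to a column nominally able to process 100 µmol of its reference substrate per minute. Even allowing for slower ceftazidime turnover and immobilisation losses, inhibition would have to be substantial to lower the peak, and it should be negligible here.

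Could avibactam add heat of its own? Some metallo-β-lactamases do hydrolyse it slowly. With one avibactam for every two ceftazidime molecules, and assuming roughly similar reaction heats, about a fifth would have to react to add 10% to the signal. It is such a poor substrate that I expect most of it to leave intact during a passage lasting seconds to tens of seconds. Its mixing heat at this concentration should be tiny, and the plasma background is common to both samples.

I therefore expect the two mean peak heights to be essentially equal, within roughly a few percent, with both reporting 80 mg/L ceftazidime.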